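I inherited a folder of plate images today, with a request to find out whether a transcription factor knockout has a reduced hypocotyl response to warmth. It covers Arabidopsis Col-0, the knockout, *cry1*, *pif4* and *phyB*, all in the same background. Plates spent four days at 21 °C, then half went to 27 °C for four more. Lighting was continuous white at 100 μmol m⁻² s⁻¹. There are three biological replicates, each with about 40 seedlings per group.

Will wild type have enough of a response for a defect to show? That depends jointly on intensity, schedule and day length. Light this bright causes trouble when seedlings are warmed from germination without long nights, because CRY1 masks most of their response. For that schedule I would want about 10 μmol m⁻² s⁻¹. But these plates had four cool days first, and such seedlings respond very strongly at 100, reaching perhaps three or four times the cool length. The design is suitable, so I can do the ordinary analysis on the images I have.

First, I'll calibrate the image scale and trace each hypocotyl from the root junction to the base of the cotyledons. The groups clear my minimum of 30 seedlings in each of three replicates.

Second, I'll average the lengths by genotype, temperature and replicate, and compute percent increase as 100 × (L27 − L21)/L21.

Third, I'll divide each mutant's increase by that of Col-0 from the same replicate. A ratio consistently below one means a reduced relative response.

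Fourth, I'll read the controls as usual for a white-light transfer. I expect almost nothing from *pif4* and about a third of the wild-type response from *phyB*. I also expect *cry1* to fall below Col-0 in percent terms, although it would exceed Col-0 under these lamps if warmed from germination. That reversal has thin support and no settled explanation, so I'll see what our own plates show without inferring a mechanism.

Finally, I'll plot absolute lengths beside the percentages, showing each replicate, since a knockout that is already tall at 21 °C could score low for that reason alone. If its cool length is normal and its increase is reproducibly smaller, I'll report reduced warm-induced elongation under these conditions.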